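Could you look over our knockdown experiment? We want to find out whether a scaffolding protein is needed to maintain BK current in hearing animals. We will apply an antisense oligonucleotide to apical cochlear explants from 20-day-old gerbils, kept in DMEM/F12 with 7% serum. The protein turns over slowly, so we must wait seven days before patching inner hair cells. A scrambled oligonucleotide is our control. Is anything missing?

Change the medium first, or both groups will probably lose BK current regardless of knockdown. The cells stay recordable for at least eight days, but millimolar calcium closes most resting transducer channels, removing a depolarisation that maintains maturity. BK current disappears by about day 5, and the immature inward rectifier I_K1 reaches about 100 pA by day 8.

From plating onwards, buffer free calcium to an endolymph-like 40 µM with roughly 2.2 mM HEDTA, and check the concentration with serum present. This increases resting transducer current and helps preserve BK current.

Measure BK current near −25 mV, 0.7–1 ms after stepping from −84 mV, because later readings include the slow delayed rectifier. Check for inwardly rectifying I_K1 with hyperpolarising steps from −64 mV, without fitting leak at very negative voltages.

Compare knockdown cells with both day 7 scrambled controls and acute tissue. The supporting evidence is thin, so first confirm that your controls retain enough BK current to reveal a decrease. If knockdown also brings back I_K1, consider whether it has impaired transduction.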